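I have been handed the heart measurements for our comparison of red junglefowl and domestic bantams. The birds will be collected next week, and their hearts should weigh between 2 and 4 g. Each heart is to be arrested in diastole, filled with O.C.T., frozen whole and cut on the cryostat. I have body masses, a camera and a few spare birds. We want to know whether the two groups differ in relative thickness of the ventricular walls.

The decision that matters most is how much medium goes in. My instinct is to restore end-diastolic volume, but that would be about three times too much. Even one predicted stroke volume can rupture the right ventricular wall during freezing, probably because the watery medium expands as the thin wall stiffens. Looking sound after injection is therefore no guarantee. I only need the cavities outlined.

1. I will weigh each heart and estimate stroke volume in millilitres as 0.175 × M^1.05, with M as heart mass in grams.
2. Each ventricle gets half of that, so a 3 g heart takes about 0.28 mL per side. Any excess comes out before freezing.
3. The spares get frozen and cut first. Splits in the right free wall or escaped medium mean I should lower the fraction. If cavities collapse, I will look for leaks before adding more. Both groups then get the same fraction.
4. I will align each heart on its long axis before freezing, since slanted cuts make walls look thicker.
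5. I will cut transversely in 500 micrometre steps and take calibrated photographs on the specimen holder.
6. Moving toward the apex, I will choose the last two consecutive sections that still show the muscular right atrioventricular valve. In each, I will average ten measurements spread along each free wall, leaving out torn hearts.
7. To allow for heart size, I will divide thickness by 2 × √(A/π), where A is the section's total area.

Half is a working rule, and neither the best fraction nor the cause of tearing is established, so I must not skip the spares. I will report the result as a standardized comparative thickness, which may differ from end-diastolic thickness in the living bird.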